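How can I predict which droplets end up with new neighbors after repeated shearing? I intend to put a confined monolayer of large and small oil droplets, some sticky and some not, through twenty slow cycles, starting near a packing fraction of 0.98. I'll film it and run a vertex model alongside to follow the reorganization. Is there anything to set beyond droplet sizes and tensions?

Yes, calibrate the exchange cutoff first, because it governs every simulated rearrangement. The default assumes that junctions must touch. It follows the trend of yield elongation with packing while missing the actual values. Real exchanges look premature by that rule, but this has been inferred from stills and fitting, without direct measurement.

Measure packing fraction φ and droplets per area ρ cycle by cycle, since sticky and nonsticky mixtures compact. From quasistatic tracks, plot the fraction of shear absorbed by shape change against elongation along the shear. Its 0.5 crossing is the yield elongation.

Now adjust α in ℓ = α√((1−φ)/ρ) to match those crossings, anticipating roughly twice the standard 2. Simulations begin breaking down at ℓ√ρ = 0.3, which by arithmetic puts doubled α above about φ = 0.995. Predictions for your sample will therefore be extrapolations.

Matching yield doesn't guarantee matching twenty cycles, so check against a movie you didn't fit. Use the fitted α, and regard it as a calibration unless faster filming catches collapse before the junctions meet.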